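A mass spectrometrist naturally assumes that an ion with the right formula represents something in the sample. Yet bacterial surfactants bearing one rhamnose sugar can give weak signals for versions bearing two, probably because sugar freed in the ion source joins intact molecules. An energetic step, trusted to do one thing, can thus invent related forms.

**Exercise**

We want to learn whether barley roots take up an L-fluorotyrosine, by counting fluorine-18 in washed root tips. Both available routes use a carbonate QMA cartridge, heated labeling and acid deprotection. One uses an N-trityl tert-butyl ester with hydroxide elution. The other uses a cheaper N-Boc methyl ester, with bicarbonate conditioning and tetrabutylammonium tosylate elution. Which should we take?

**Solution**

Each route puts a sensitive molecule through a forcing step before anything is measured. Wherever that happens, side reactions can deplete the intended form and add relatives of it. The hot reaction vial corresponds to the ion source, and the D enantiomer, probably made by removal of the alpha proton, to the spurious ion. A counter cannot tell D from L, so if the roots prefer L, its uptake will read low. Unlike the ion, this by-product is really in the bottle, and reinterpreting a signal won't remove it.

Take the first route, although the second sounds milder. Tosylate displaces basic anions from the resin, and its eluate is more basic after bicarbonate conditioning than after plain water. An N-Boc methyl ester ends up nearly racemic with either eluent, whereas the N-trityl tert-butyl ester can exceed 99% enantiomeric excess even with hydroxide. That ranking rests on limited evidence, so check precursor and product by chiral HPLC, having first resolved a racemic standard.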